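A compound that leaves a bacterium's iron-scavenging pigment unchanged in several growth media is easily written off as inactive. Yet it may suppress the pigment once cultures move from tiny wells to shaken flasks. Every medium was tested in wells, where poor aeration possibly masks the effect.

Videos of airway cilia offer similar false comfort. Beat frequency and moving area can both remain substantial in mostly dead tissue, since both are calculated from the same flickering pixels, perhaps caused by debris. In each case, one flaw can fool all the witnesses.

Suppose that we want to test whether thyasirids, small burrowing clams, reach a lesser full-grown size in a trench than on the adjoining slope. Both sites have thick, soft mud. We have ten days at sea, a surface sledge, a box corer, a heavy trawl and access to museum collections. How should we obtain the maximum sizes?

Adding sledge and core stations would resemble adding media while keeping the wells. Skimming the surface or sampling small patches can miss large clams everywhere, possibly because they are buried deeper, rare or clustered. A population could then be wrongly declared dwarfed.

Hundreds of small specimens, even breeding ones, cannot settle final size or shape. At both sites, use the trawl to dig up large volumes of mud, and sieve core layers below 20 cm separately. Check museum lots for large shells under other names, matching them by DNA or larval shell. Compare sizes gear by gear, and wherever deep hauls are lacking, call full-grown size unconfirmed.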